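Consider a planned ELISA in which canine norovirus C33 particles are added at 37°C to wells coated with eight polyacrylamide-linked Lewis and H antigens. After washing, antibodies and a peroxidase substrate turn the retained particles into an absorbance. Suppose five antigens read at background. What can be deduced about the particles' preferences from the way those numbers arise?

Color requires retained particles. Retention requires that the conjugate coats the well, that it presents enough intact and accessible glycan, that the particles recognize this glycan, and that the attachment survives washing. A blank shows that at least one requirement failed, without saying which.

To isolate recognition, we must therefore vary the other requirements. A second conjugate changes coating and presentation together, so it helps whichever is at fault. The effect is real, since C33 particles can bind Lewis b on albumin while reading negative on polyacrylamide. Cooling addresses retention, because it often stabilizes weak interactions. In a few experiments, these particles bind H types 2 and 3 weakly at 4°C and not at 37°C. Natural glycans bypass synthetic carriers, although as mixtures they corroborate only a pattern.

The procedure follows. Test all eight antigens on both carriers, accepting a one-carrier hit if unrelated glycans on that carrier stay blank. Repeat negatives at 4°C and cross-check on phenotyped saliva at 1:1,000. Report hits with their conditions, and remaining blanks as no binding detected with the named conjugates and temperatures.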